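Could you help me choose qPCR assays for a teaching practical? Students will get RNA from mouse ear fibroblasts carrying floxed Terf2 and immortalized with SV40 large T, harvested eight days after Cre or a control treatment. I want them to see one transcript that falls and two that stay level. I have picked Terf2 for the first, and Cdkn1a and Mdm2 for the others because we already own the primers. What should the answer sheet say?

These RNA samples come from cells that have spent days sensing their uncapped chromosome ends as DNA breaks. Large T inhibits p53 well enough to immortalize them, but the gene remains, and so much signaling probably activates enough protein to drive transcription. Your two level transcripts are therefore likely to rise.

Draft the answer as Terf2 down, Cdkn1a clearly up, and Mdm2 up by a less certain amount. Leave out fold changes, since the evidence is narrow and supports only a direction.

Before class, run the assays on deleted and control samples, together with several candidate housekeeping genes. Choose two that prove stable as your level transcripts. Add Gdf15, because Cdkn1a can rise without p53 and agreement among targets is more convincing. Confirm by immunoblot that TRF2 and its partner RAP1 decline, and plate a colony assay. Expect deleted cells to stop proliferating. Any colonies suggest escapers, which could overgrow the culture and weaken the signal your students see.

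Then write the expected values from your own pilot.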